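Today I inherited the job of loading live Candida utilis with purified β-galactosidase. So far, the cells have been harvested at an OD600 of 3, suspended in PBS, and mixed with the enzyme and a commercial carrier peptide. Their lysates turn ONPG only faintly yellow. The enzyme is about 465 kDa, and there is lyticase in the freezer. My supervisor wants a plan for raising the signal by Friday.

The dense culture and the PBS stand out to me. The enzyme's size makes lyticase tempting, but with Xfect as the carrier, walled cells acquire about as much activity as spheroplasts. Digestion would mostly buy me fragile cells. I will regrow the yeast in YPD, harvest below OD600 1, and load them intact in 10 mM MES, pH 6.0, without added salt. Buffer matters most, and both changes together might double or triple the signal. I will run PBS alongside, include a peptide-free control, and trypsinize before lysis to remove surface enzyme.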